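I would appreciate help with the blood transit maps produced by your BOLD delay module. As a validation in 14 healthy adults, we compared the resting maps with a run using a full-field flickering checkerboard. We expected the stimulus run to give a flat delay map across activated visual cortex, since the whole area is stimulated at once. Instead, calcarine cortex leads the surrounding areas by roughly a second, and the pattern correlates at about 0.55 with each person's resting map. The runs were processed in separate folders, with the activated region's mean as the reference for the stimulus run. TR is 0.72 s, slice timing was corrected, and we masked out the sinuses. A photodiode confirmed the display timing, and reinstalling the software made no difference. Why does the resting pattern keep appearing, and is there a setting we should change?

The resting pattern most likely reappears because both maps mainly reflect how quickly local vessels respond, and I wouldn't change a setting. The checkerboard synchronises neural activity to within tens of milliseconds, but the BOLD response still depends on local dilation and drainage. Primary cortex tends to respond early, and differences of a second are ordinary, whereas arterial arrival differs by only about half a second in healthy cortex. Tissue near larger draining veins also responds later. Masking the sinuses leaves those pial veins in, while using the regional mean as reference only sets the zero point.

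Your correlation of 0.55 therefore suggests the pattern can arise without a travelling signal, so it doesn't validate the maps as transit times. Report them as most likely reflecting regional differences in hemodynamic response timing. The evidence is mixed and this may not hold everywhere, so I'd check the following:

1. Fit response timing directly against the photodiode-based stimulus model, outside the module. If calcarine cortex still leads, the module isn't creating the pattern.
2. Split each run in half and correlate the delay maps, which shows how much agreement the noise allows.
3. Check whether late voxels have large percentage signal changes and dark mean EPI intensity, as veins tend to. Excluding them should narrow the spread.
4. If you need transit times, measure arrival with multi-delay arterial spin labelling. Compare the sizes of the delays as well as their patterns, since arrival and response timing probably covary.

If the direct fit is flat, background systemic fluctuations may be driving the module's estimate, so average across stimulus cycles and repeat. For a true null test, give it simulated data with one shared time course plus noise, then add known shifts and confirm that it recovers them.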